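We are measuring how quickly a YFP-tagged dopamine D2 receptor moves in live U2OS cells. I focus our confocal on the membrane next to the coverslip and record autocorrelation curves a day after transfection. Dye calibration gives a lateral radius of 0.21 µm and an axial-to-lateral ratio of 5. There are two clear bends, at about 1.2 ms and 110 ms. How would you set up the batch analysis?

Fit two diffusing populations with a separate microsecond dark state, and verify the faster population before running the batch. A blinking term could also follow your 1.2 ms bend, but the focus includes cytoplasm, where membrane-bound receptor moves even if no YFP is cleaved off. That fit would assign internal molecules to the surface.

With your calibration, use:

G(τ) = [1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τs) + f/((1 + τ/τf)√(1 + τ/(25τf)))]/N + G∞

Seed τs at 110 ms, τf at 1.2 ms, and τT at 5 µs, bounded well under τf. Let the dark fraction T, fast amplitude f, apparent number N, and offset G∞ float.

The deciding experiment is to open the pinhole to double its diameter. Diffusion times should grow, while a photophysical time will hardly respond and should be fitted as an exponential. Compare weighted residuals too, since adjusted R² can prefer the wrong model.

Convert confirmed diffusion times with D = (0.21 µm)²/(4τD). Support for this assignment comes from transiently expressed adrenergic receptors, so D2 needs its own check.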